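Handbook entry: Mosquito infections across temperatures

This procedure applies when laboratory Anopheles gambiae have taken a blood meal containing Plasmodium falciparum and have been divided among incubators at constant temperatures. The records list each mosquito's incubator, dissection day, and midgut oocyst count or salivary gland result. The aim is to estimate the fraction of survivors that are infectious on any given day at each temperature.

Reporting oocyst prevalence as eventual infectiousness would make the 30 °C result roughly seven times too high. Almost all oocyst-positive mosquitoes become gland-positive at moderate temperatures, but this conversion collapses above 28 °C.

1. Write the infectious fraction as p(t) = O × C × F(t). O is oocyst prevalence, C is conversion, and F(t) is the share of successful infections complete by day t. Each needs its own term because heat can accelerate development while making most infections fail.

2. Count oocysts, then dissect 10–60 mosquitoes daily until gland prevalence plateaus, since stopping early confuses delay with failure. Development nears completion around day 11 at 30 °C but takes about ten weeks at 17 °C. Use larger samples and one-degree spacing near the extremes, where positives are scarce.

3. Fit both datasets jointly so that uncertainty carries through. Treat gland positives as binomial with probability p(t), and positive oocyst loads as zero-truncated negative binomial with mean and dispersion parameters μ and k. Use F(t) = [1 − (k/(k + μG(t)))^k] / [1 − (k/(k + μ))^k], where G is the cumulative gamma distribution of parasite development times.

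4. Fit temperatures individually before choosing pooled curves, such as logit-quadratics. Give O and C separate curves because their heat responses differ.

5. Compare fitted C with the gland plateau divided by oocyst prevalence, because the two should agree. A low plateau relative to O signals failed conversion, while a continuing rise signals delay.

6. If glands are unavailable, borrow C from a matching temperature and propagate both uncertainties. Early losses are not counted twice, because C applies only to mosquitoes with oocysts.

7. State the limits. Evidence at 30 °C is thin, and a decline in the cold is less certain still, so repeat those feeds. Remeasure for other species, field populations or fluctuating temperatures. Handle mortality and transmission per bite separately.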